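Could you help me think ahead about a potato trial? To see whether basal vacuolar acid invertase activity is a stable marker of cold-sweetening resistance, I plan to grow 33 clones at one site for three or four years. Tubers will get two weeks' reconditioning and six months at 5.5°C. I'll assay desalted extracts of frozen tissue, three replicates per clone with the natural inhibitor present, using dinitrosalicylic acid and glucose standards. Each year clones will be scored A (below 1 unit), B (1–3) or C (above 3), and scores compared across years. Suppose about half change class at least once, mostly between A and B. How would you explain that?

The first thing I'd consider is what a fixed class boundary does when the seasons differ. Even at one site, temperature, water supply and maturity at harvest affect tuber physiology, and your assay reflects the balance between invertase and its inhibitor, either of which can respond. If one season doubled every clone's activity, all those between 0.5 and 1 unit would move from A to B without any change in rank. Shifts of roughly that size are plausible, and if many clones lie near 1 unit, they could reclassify half your panel over three or four years.

Assay error could contribute, because dinitrosalicylic acid is least precise when little sugar is released. Desalting removes most of the background sugar, however, and an error of roughly 10–20% would only move clones already very close to the boundary. Your replicates will show how many are that close, and a frozen reference sample run each year would help separate assay drift from season.

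Clones might also respond differently to the same season, which would really weaken the marker. To matter for selection, that would have to reorder them substantially, with low clones sometimes becoming high ones. Changes mostly between A and B give little sign of this.

My likeliest explanation would be a shared seasonal shift carrying low-activity clones across a fixed cutoff, with some measurement scatter. It would show that the absolute classes transfer poorly between years, while the marker could still rank clones reliably. Check whether the switches within a year mostly run in one direction, analyse continuous log activity for clone, year and clone-by-year effects, and compare ranks between years. If the ranks hold, score clones against standard cultivars grown each season. Measure glucose or chip colour on the same stored tubers too, since that tells you whether a move from A to B means any loss of resistance.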